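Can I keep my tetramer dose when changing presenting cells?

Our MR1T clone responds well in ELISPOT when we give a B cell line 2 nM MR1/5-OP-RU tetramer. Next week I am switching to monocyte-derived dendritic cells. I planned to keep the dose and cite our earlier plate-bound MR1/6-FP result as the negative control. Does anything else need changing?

Both the dose and the control need another look. Dendritic cells reach a half-maximal response at around 0.2–1 pM, several hundredfold below cell lines, so 2 nM will probably be far into saturation. High doses are also where MR1/6-FP can start producing spots with dendritic cells, despite being negative when plate-bound. Your earlier test involved no uptake by presenting cells, and citing it could make the new response look more ligand-specific than it is.

Make parallel threefold dilutions of the two tetramers from 2 nM down to about 0.01 pM. Put dendritic cells and the clone in every well, including a set with no tetramer. Graph each reagent against that set. Be prepared for 6-FP to run along the baseline and then lift near the top. This has only been characterized with one clone, so I cannot give you a safe cutoff.

Adopt a concentration on the rising part of the 5-OP-RU curve where 6-FP matches the no-tetramer wells, and keep that matched control on later plates.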